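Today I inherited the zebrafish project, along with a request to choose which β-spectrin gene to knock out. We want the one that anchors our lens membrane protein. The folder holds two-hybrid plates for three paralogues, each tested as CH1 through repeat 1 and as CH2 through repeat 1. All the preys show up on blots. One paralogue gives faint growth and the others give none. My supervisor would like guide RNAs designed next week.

Choosing the faint positive would mean trusting the negatives, so I should ask what those preys have in common. All six contain the whole of CH2. In mammalian β-spectrins its first helix can hold binding near background, and deleting CH1 doesn't cure that. The best partner could be sitting on a blank plate, however good its blot looks.

Before designing guides, I'll align each paralogue with mouse βII-spectrin and clone the equivalent of 185–411. That removes CH1 and the first CH2 helix while preserving the rest through repeat 1. If I match the ends, the existing CH2 preys become my helix-restored controls.

I'll spot every pair on 0–200 mM 3-aminotriazole, with steps at 1, 2, 5 and 10 mM, and rank them afresh. If all three truncations light up, I could have either shared binding or sticky broken folds, so I'll need bait point mutants too.

I don't know that fish spectrins behave this way, but these pairs will test it. The new ranking will nominate a gene, and anchoring will still need demonstrating in the lens.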